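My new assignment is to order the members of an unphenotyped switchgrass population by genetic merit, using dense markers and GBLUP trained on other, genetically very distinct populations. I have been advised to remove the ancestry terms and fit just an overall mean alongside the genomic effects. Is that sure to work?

As protection against those terms, yes, and it costs about 0.02 in accuracy at most. Keeping a population factor typically loses about 0.05 within the new population, and principal components occasionally lose 0.4, while random cross-validation shows almost no difference. It does not guarantee a useful ranking, since accuracy can still be zero.

Findings vary from lab to lab, so I will hold out each training population whole and compare all three models' prediction-phenotype correlations inside it. I will avoid centring phenotypes by population, and fit only the intercept unless ancestry terms consistently do better.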